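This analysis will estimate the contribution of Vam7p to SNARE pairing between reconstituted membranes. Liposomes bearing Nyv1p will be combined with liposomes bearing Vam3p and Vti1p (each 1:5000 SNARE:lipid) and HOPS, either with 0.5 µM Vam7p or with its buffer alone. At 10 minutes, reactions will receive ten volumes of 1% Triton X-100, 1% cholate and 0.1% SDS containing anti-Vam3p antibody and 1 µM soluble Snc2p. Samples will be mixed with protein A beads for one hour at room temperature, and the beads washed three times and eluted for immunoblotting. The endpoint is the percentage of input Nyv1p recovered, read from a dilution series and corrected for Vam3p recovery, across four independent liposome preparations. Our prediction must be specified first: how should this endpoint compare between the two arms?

If this gave a misleading answer despite good Vam3p recovery and a linear dilution series, I would first suspect the hour in detergent. Neither check reveals when a complex formed, and solubilised Nyv1p could join Vam3p, Vti1p and Vam7p without ever having bridged two membranes. However, lysis dilutes everything elevenfold and supplies about 0.9 µM Snc2p, which competes for the same R-SNARE position. Assuming roughly 0.25–1 mM lipid in the Nyv1p liposomes, Nyv1p falls to roughly 5–20 nM. It would have to beat a competitor in about fiftyfold or greater excess, so pairing after lysis should be minor.

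I would next ask whether the arm without Vam7p could give a substantial signal. HOPS can tether these liposomes and hold Nyv1p and Vam3p together on its Vps33 subunit. To erase the difference, those incomplete assemblies would have to survive dilution, an hour in mixed detergents and three washes about as well as a four-helix bundle does. That is unlikely. Vam7p supplies the missing Qc helix, and nothing else present replaces it.

Finally, the complete reaction can fuse, turning trans complexes into cis complexes that the beads cannot distinguish. Those still record pairing that began between membranes, and there is no Sec17p or Sec18p to dismantle them. Some additional pairing may occur within fused membranes and enlarge the signal, but this itself depends on Vam7p-driven pairing and fusion, so it would neither create nor reverse the difference.

I would specify that corrected Nyv1p recovery will be substantially higher with 0.5 µM Vam7p, with the buffer arm near background. The absolute percentage cannot be predicted from these details and may well be a minority of input. Describe it as Vam7p-dependent stable SNARE complex formed by 10 minutes, since not all of it will still be in trans.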